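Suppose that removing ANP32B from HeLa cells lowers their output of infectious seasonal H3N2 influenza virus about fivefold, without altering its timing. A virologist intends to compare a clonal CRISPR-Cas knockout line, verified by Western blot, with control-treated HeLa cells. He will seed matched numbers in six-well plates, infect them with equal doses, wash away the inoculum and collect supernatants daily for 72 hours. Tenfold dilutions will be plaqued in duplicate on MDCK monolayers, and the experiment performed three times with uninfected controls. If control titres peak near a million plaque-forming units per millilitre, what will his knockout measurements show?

If this experiment gave a misleading answer despite a clean Western blot and blank uninfected wells, the likeliest unseen step would be the cloning. The blot establishes that ANP32B is absent, but cannot show whether the founding cell also carried an off-target edit or differed in receptor abundance, growth or antiviral responses. HeLa populations are heterogeneous, so some clonal variation is plausible. To erase the stated effect, however, the clone would need an independent advantage of about fivefold. Smaller shifts in either direction are more likely, and would change the measured ratio while leaving the reduction visible. Nothing given suggests an unusual clone, although restoring ANP32B or testing a second clone would strengthen the attribution.

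Working further back, the cells might produce too little virus, leaving residual inoculum to dominate both sets of samples and hide the difference. HeLa cells often support influenza poorly, so this is a fair concern in general. Here, though, the inoculum is washed away and the controls peak near a million plaque-forming units per millilitre. Carryover would have to approach a hundred thousand per millilitre to compress the comparison appreciably, which is unlikely after washing. The expected knockout titre also lies roughly three or more orders of magnitude above the usual plaque assay detection limit, and counting plaques resolves a fivefold difference readily, even with tenfold dilution steps.

The knockout measurements should therefore peak near 200,000 plaque-forming units per millilitre, about 0.7 log below the controls and at the same sampling time. The two curves should run roughly parallel on a logarithmic scale once new virus is being released, and the uninfected wells should yield no plaques. The planned comparison should reveal the reduction.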